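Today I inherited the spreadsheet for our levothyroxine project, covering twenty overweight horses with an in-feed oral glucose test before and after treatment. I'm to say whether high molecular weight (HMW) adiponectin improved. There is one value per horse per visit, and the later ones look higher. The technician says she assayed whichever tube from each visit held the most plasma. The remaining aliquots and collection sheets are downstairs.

I need those sheets before I run any statistics, because the fullest tube could have been drawn before or after the dextrose. Two hours after that meal, HMW adiponectin tends to be a fifth to a half higher. Extra post-test tubes at follow-up could imitate a drug benefit, and extra ones at entry could hide it. Steady total adiponectin wouldn't reassure me, since it seems to stay flat during the test anyway.

I'll label every result by draw time, replace each two-hour value by assaying its pre-meal aliquot, and calculate treatment changes from resting pairs only.

Could I just discount the late values? No, the response is too uneven, and some horses have none. If a follow-up aliquot is missing, I can resample at rest while that horse remains on treatment. Where I can't recover a resting pair, I'll state that drug and sampling effects are inseparable.

I'll also calculate same-day differences, two-hour minus pre-meal, and apply a Wilcoxon signed-rank test. Their size will show how much apparent improvement the meal could explain.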